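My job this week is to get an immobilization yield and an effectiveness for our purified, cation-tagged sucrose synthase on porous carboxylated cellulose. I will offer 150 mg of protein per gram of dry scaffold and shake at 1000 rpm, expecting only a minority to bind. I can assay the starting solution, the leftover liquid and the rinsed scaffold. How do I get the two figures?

Under these conditions, solution loses about twice as large a share of activity as of protein. Calling that activity bound would double my yield and halve my effectiveness relative to a protein balance. A stable scaffold-free control cannot exclude this.

So I'll measure total protein and activity beforehand (P₀, A₀) and in supernatant plus rinses (P₁, A₁). If A/P holds, either yield serves. If it falls, I'll report protein yield, 1 − P₁/P₀, beside "apparent" activity yield, 1 − A₁/A₀. I'll state effectiveness on a protein basis, as scaffold activity divided by [(P₀ − P₁) × A₀/P₀].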